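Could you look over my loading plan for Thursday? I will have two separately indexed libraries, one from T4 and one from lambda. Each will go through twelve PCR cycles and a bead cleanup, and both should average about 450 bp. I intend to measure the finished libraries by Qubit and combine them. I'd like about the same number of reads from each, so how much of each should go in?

Combine equal Qubit masses. T4 draws about two to three and a half times its nominal share when its native, modified DNA is pooled by Qubit ahead of single-stranded ligation. You will be measuring after PCR, when almost every molecule is a copy containing ordinary cytosine, so that adjustment has no place here. Because the fragment lengths match, equal masses also give equal numbers of molecules. Convert each reading to molarity as usual, dilute both libraries to the same concentration, mix equal volumes and load the run.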